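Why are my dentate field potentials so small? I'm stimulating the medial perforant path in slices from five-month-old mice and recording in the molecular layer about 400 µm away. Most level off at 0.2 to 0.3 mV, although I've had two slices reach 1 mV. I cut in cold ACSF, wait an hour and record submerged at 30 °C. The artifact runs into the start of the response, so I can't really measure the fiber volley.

My best bet is electrode placement, compounded by the submerged bath shunting the signal. Maximal responses of 0.5 to 1 mV are respectable in submerged dentate, so your two good slices suggest the preparation basically works.

The medial perforant path is a narrow, curved band that is easy to miss over 400 µm. Put both electrodes in the middle third of the upper blade's molecular layer, equally far from the granule cells. Lower a 1 to 3 MΩ ACSF pipette 50 to 100 µm deep, then sample across the layer in 25 µm steps for the largest negativity. Paired-pulse depression at 50 to 100 ms supports medial placement, while facilitation suggests lateral. Keep the bath shallow and flowing at about 3 mL/min.

If repositioning doesn't help, record in CA1 of the same slice. Small responses there too suggest poor health, which is common when cutting adult tissue in plain ACSF. Perfuse and cut with cold NMDG solution, recover in it for 10 to 12 minutes at 32 to 34 °C, then hold for an hour in room-temperature ACSF. If CA1 is good, you may be severing the perforant path, so try 400 µm horizontal slices from middle hippocampus, or whichever level gave your two successes.

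The volley arrives within about 1 to 2 ms at this distance, so it is easily buried. Use a fine bipolar electrode with isolated 50 to 100 µs pulses, try reversing polarity, rechloride the reference and open the low-pass filter to at least 5 kHz. Once aligned, moving out to 600 µm also helps. If they still overlap, finish with 10 µM NBQX and 50 µM D-AP5, then add 1 µM TTX and subtract that trace to isolate the volley.

If responses stay small but are stable and well above noise, their slopes are still usable. For larger signals, an interface chamber is the surest route.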